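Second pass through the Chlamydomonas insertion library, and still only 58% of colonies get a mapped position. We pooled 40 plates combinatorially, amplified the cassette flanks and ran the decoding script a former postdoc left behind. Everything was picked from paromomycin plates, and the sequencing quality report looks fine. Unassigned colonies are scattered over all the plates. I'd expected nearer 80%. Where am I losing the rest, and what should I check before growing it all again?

My best bet is unmappable flanks, since Chlamydomonas insertions often carry truncated cassettes, tandem copies or stray DNA. Check your existing data before regrowing.

1. Count reads lost at each script step. If many flanks are cassette-only or map poorly, trim cassette sequence, align locally and confirm the reference version.

2. Look for mapped flanks lacking a colony address. These implicate decoding, so check the pool key, relax thresholds and see whether multiple insertions per colony are rejected. Flanks can amplify very unequally, so if the script demands both ends or typical counts, try accepting single flanks with a clear pool pattern.

3. Test about 20 unassigned colonies individually, alongside mapped controls, from both cassette ends. Clean genomic flanks implicate pooling or decoding, while failures suggest damaged ends or awkward restriction sites.

For missing flanks, reamplify your existing pool DNA from the other end, with primers further inside, or using another enzyme.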